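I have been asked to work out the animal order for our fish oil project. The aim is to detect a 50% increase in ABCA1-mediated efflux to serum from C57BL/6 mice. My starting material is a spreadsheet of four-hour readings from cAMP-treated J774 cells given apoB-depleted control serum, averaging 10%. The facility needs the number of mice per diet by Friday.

Fifty percent of what? Treating the total as largely ABCA1, a habit from human serum, would leave me badly underpowered. In mice I should expect about 1 percentage point, somewhere within 0-2, so my target effect shrinks from 5 points to 0.5.

That expectation is thinly supported, so I will first pilot each serum with and without cAMP and subtract the blank-corrected untreated efflux from the treated. Half the mean difference becomes my target, d. With s as the differences' standard deviation across mice, I need roughly 16s²/d² animals per diet for 80% power at the 5% level.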